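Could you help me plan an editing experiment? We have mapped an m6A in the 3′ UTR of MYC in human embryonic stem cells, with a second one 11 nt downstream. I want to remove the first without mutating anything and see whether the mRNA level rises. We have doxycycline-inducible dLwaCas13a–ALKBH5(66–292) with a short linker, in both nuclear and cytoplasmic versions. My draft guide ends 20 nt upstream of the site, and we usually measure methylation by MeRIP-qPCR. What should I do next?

Running the draft as it stands could tell you that the mark has no effect when you had never removed it. Your editor needs its guide on top of the methylated adenosine, even though ALKBH5 prefers unpaired RNA. Guides only a few nucleotides clear of the base can fail, so redesign before anything else.

1. Call your target A position 0. Choose a unique 28-nt window containing it, and use the reverse complement as the spacer. The usual starting point is −14 to +13.

2. Add windows at −18 to +9 and −21 to +6, because the best placement within the spacer is unsettled. These also leave your neighbour at +11 uncovered.

3. Keep the draft guide as a probable negative control. The narrow reach is based on limited evidence, and this checks it on your transcript.

4. Use the cytoplasmic editor. The nuclear one can demethylate without raising abundance, so it is a poor choice for a question about decay.

5. Induce for about 24 hours, then run SELECT, the elongation and ligation qPCR assay, at the target and at an unmethylated position in MYC. Calculate ΔCt as target Ct minus reference Ct, and ΔΔCt as induced ΔCt minus uninduced ΔCt. Relative product is 2^(−ΔΔCt), and values above 1 mean less methylation. Expect only partial removal.

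6. Assay +11 separately by SELECT, since you cannot assume it is spared. MeRIP would merge the two sites and could understate your edit. Keep the guide that best demethylates the target while leaving the neighbour alone.

7. Measure MYC mRNA with that guide, with a non-targeting guide, and with that guide plus the inactive H204A fusion. A bound editor can block readers without removing anything, so credit demethylation only with the rise beyond that seen with H204A.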